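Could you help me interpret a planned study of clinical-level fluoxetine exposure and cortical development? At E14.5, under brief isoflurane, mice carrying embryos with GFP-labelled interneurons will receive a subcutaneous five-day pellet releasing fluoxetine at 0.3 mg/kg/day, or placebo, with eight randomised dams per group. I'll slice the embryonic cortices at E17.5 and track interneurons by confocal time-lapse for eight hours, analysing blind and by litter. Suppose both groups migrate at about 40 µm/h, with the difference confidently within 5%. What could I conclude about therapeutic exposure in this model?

The dose determines what this null result means. A rate of 0.3 mg/kg/day matches a patient's 20 mg tablet by body weight, but mice clear fluoxetine much faster. Its half-life is hours in mice and days in people, and reaching clinical plasma levels in mice takes roughly 10 to 20 mg/kg/day. Your pellet delivers about thirty to seventy times less.

Could the embryos still receive enough? Fluoxetine crosses the placenta and accumulates in brain, but it does so in humans too, so that won't close the gap. Neither will continuous release or three days of norfluoxetine accumulation. Serotonin transporter blockade would probably fall well short of the roughly 80% seen in treated patients.

I would raise the dose into that higher range and measure fluoxetine and norfluoxetine in maternal plasma and embryonic brain in a pilot.

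As planned, you could conclude that this low dose leaves migration speed in E17.5 slices unchanged to within 5%. You could not conclude anything about therapeutic exposure, because the embryos almost certainly never experienced it.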